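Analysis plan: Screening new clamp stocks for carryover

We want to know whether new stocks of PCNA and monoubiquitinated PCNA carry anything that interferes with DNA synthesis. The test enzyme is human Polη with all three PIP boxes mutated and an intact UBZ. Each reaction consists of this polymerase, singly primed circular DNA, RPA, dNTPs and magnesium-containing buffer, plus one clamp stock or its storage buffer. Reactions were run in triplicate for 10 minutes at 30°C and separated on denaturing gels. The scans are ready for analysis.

Polη lacking its PIP boxes is inhibited by either clamp when RFC and ATP load it onto RPA-coated primed DNA, apparently because loading makes the primer end harder to reach. In that setting, reduced extension would not be evidence of a dirty stock. Our reactions contain no RFC, however, and PCNA cannot thread onto a circle over a DNA end. The clamps remain unloaded, so we will use the ordinary expectation that a clean stock behaves like its buffer.

1. We will confirm that the scans are unsaturated and that the buffer reactions show clear extension with some primer remaining. This leaves room to detect a change in either direction.

2. We will choose one product length as a cutoff for all lanes. After subtracting background, we will divide the signal beyond that cutoff by the total lane signal to obtain the fraction extended.

3. We will divide each clamp reaction's fraction by that of its matching buffer reaction. The expected ratio is about one for both stocks, since neither provides a DNA-bound clamp.

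4. We will report the mean and spread of the three ratios for each stock, and judge departures from one against the variation among buffer replicates. Borderline results will be repeated.

5. We will treat a reproducible decrease as possible interference. Follow-up will include checking the salt match, titrating the stock, and incubating it with labeled substrate alone to look for nuclease activity.

6. We will follow up a reproducible increase by incubating the stock with substrate and dNTPs but no Polη, which can reveal a contaminating polymerase.

A stock passes if it matches buffer within assay variation and produces no extra degradation bands. Passing means that it shows no detectable interference at this concentration. Whether the clamp can be loaded and stimulate synthesis requires a separate assay with RFC, ATP and wild-type Polη.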